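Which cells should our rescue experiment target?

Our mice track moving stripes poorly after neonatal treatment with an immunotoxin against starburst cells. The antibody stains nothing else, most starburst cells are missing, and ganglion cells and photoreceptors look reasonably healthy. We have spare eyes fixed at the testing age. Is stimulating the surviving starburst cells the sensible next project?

Best answer: People usually validate staining and count nearby cells, but that overlooks killing in other layers. Your conjugate could have depleted horizontal cells as heavily as starburst cells, leaving your rescue aimed at only part of the damage.

First survey full-depth vertical sections with ChAT, Brn3a and calbindin, checking labeling in controls. At matched eccentricity, work out 1 − (treated density / control density) separately for every class. Your mice may show no collateral loss, as the evidence is limited. If a second marker confirms substantial loss, test starburst involvement more selectively before committing.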